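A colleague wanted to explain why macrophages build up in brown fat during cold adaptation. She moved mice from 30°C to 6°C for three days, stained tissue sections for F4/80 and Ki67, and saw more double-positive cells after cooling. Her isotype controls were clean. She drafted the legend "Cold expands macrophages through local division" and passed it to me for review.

The legend goes beyond the stain. Cold brown fat gains monocyte-derived dendritic cells that truly express F4/80, so isotype controls cannot expose them. Single-cell evidence, though limited to one depot and time point, places cycling mainly in dendritic cells. She should write "increased cycling among F4/80+ myeloid cells, probably including dendritic cells" and drop the explanation for expansion. To test it, she should pulse with EdU for two hours and use flow to separate CD64+MerTK+ macrophages from the remaining CD11c+MHCII+ dendritic cells. Claiming macrophage division requires labelling to rise in the macrophages themselves.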